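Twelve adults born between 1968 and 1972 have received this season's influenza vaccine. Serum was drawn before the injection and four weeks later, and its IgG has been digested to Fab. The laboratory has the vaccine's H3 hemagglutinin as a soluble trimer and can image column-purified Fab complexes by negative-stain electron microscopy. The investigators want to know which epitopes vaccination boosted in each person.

Memory B cells bind multivalently, so a vaccine can recall antibodies that fit it poorly. Imaging, however, requires single Fabs to survive purification. Without rebinding, the surviving fraction is exp(−k_off × t), for dissociation rate k_off and time t. Thirty minutes leaves 84% at 0.0001 per second and essentially nothing at 0.01.

A recalled Fab could therefore leave vaccine H3 yet stay on childhood H3. So map both bleeds separately against vaccine and earlier strains, compare within each antigen, and combine the gains. This explanation remains untested, so check additional sites by serum competition.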